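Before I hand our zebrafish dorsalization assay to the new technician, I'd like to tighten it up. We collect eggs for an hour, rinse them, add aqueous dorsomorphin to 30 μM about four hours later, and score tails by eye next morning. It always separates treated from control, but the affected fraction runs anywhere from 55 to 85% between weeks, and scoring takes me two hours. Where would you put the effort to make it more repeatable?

I'd put most of the effort into the stage at which the drug goes on. An hour's collection plus "about four hours" means embryos are dosed anywhere from sphere to nearly shield, and sensitivity falls as gastrulation approaches. Pull dividers, collect for 15 to 20 minutes, hold at 28.5°C, and discard unfertilized or lagging eggs. Then dose at sphere, confirmed under the microscope.

After that, in order of payoff:

- Try dechorionating before dosing. Your aqueous stock is presumably the dihydrochloride, which can be much less effective with chorions on. That may not explain the weekly swings, so split a few clutches into intact and dechorionated groups (0.5 mg/ml pronase, three washes, agarose-coated wells), each at 0, 10 and 30 μM. Keep the step if it improves consistency.
- Standardize exposure. Add premixed drug in buffered E3 to drained embryos (still just submerged if dechorionated), say 25 in 4 ml, in three wells per condition. Use single-use frozen aliquots, checked for precipitate and protected from light.
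- Simplify scoring. Make a photo sheet of normal, mild (ventral fin loss), severe (shortened or coiled tail) and dead, and score at a fixed age with the labels hidden. Tallying 75 anaesthetized embryos per condition should take nearer half an hour.
- Check the dose once. With staging and chorion handling fixed, try 10, 20, 30 and 40 μM, and take the lowest that affects over 90% with little death. If the assay is meant to detect enhancers, choose a half-maximal dose instead.

For the handover, score the same two plates independently and aim for 90% agreement. Have the technician log the parent tank, stock batch and dosing stage, and keep clutches separate, so any remaining variation can be traced.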